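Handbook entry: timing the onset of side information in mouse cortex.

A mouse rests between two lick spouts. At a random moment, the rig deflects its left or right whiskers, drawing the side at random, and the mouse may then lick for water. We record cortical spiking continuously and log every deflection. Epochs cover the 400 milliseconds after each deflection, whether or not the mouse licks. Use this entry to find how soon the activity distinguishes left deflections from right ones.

Time zero is set by the rig, and the activity of interest follows it. That matters because decoding onsets can mislead when epochs run backward from an action the animal times itself. Such epochs omit occasions when the same state led nowhere, and slow activity can produce a ramp reflecting only its relaxation time. That case needs windows sampled without reference to the action and a null simulation with matching dynamics. Here no action selects the epochs, so use the standard analysis.

1. Align to every deflection, because the question concerns the response to it.
2. Count spikes in short, past-only bins, so that later activity cannot leak backward.
3. Train a left-versus-right classifier for each bin and test on held-out blocks, so that overfitting cannot inflate accuracy.
4. Permute the side labels and repeat, correcting across bins. This null is appropriate because side was randomly assigned.
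5. Report the first reliably decodable bin as the time by which side information is detectable, since cleaner data might reveal it sooner.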